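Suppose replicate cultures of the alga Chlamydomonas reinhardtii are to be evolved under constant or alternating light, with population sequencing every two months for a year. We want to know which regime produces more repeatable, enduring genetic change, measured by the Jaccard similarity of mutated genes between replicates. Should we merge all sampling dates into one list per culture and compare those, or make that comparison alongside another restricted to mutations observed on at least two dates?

The second option follows from how the lists grow. Each sample catches some mutations that persist and others that are detected only once. Merging dates accumulates both.

Let two cultures' persistent gene sets have intersection S and union U, so that J = S/U. Now add T transient-only genes, each found in just one culture. The intersection stays at S while the union grows:

J(pooled) = S/(U + T) = J(persistent) × U/(U + T).

When T equals U, similarity halves without any change in lasting evolution. Two regimes with equal S/U can therefore differ in pooled J merely by differing in T/U. Transients in shared genes behave differently, so the effect must be measured.

Removing transients is known to change the statistical verdict in Bacillus velezensis pellicles, and for algae it is a risk to check. Calculate the gap in mean J both ways, permuting regime labels among whole cultures. A gap that collapses depended on transients, while a similar gap that loses significance suggests reduced precision. Report both, and rest any claim of enduring differences on the persistent sets.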